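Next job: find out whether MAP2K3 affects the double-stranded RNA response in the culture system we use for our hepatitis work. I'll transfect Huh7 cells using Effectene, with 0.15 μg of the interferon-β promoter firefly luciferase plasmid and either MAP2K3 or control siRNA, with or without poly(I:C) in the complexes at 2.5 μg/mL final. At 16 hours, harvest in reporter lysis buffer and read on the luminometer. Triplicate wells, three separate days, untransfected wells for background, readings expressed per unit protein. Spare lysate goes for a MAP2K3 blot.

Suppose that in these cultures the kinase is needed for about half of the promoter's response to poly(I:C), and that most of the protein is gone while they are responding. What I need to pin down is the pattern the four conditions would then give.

My signal begins with plasmid entering cells. Poly(I:C) shares the complexes and could compete for Effectene, and protein normalisation won't correct for delivery. Once inside, it activates the promoter through RIG-I and MDA5, but may also dampen luciferase translation. Either loss could shrink the apparent induction, yet both siRNA arms get the same poly(I:C), so their comparison should hold unless induction is nearly erased.

The luciferase then stays in the cells until lysis. Enzyme made before knockdown could blur the difference, but here most of the kinase is gone during the response. Could Huh7 cells, being cancer cells, simply sicken without MAP2K3? Detached cells take both luciferase and protein with them, so that largely cancels. Halving output in the survivors within 16 hours would require severe toxicity, which should also depress basal readings. Besides, Huh7 is the system I want to understand.

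I expect low, similar readings for both siRNAs without poly(I:C), the highest reading for control siRNA with poly(I:C), and an intermediate reading for MAP2K3 siRNA with poly(I:C), showing about half the rise above baseline. For illustration, if both baselines were 1 and the stimulated control were 5, the stimulated knockdown would be about 3, or slightly higher given residual kinase.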